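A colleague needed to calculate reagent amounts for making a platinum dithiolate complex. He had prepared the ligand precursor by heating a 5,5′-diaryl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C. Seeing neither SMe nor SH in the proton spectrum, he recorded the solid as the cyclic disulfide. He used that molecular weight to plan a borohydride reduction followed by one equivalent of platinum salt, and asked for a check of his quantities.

The quantities depend on an unverified second sulfur. Such heating can give chiefly the dibenzothiophene, which also lacks both signals, weighs 32 units less, and will yield no dithiolate with borohydride. Before committing platinum, he should look for a narrowly split bay-proton signal above about δ 8 and obtain a soft-ionization accurate mass. A drop of 62.019 from the starting material indicates ring closure, while 30.047 supports his disulfide. The closure's generality is uncertain, but if it happened here, he should try milder demethylation and count the sulfurs again.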